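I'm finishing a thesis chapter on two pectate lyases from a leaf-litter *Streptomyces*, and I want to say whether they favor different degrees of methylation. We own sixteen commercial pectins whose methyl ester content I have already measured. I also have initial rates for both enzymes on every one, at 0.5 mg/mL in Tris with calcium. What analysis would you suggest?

You need one more measurement: each pectin's number-average molecular weight, by size-exclusion chromatography. Chain length can outpredict methylation, and it may matter for only one of your enzymes. For each, regress rate on standardized methylation, its square and standardized size. Make sure size doesn't closely track methylation and that omitting any single pectin leaves your conclusion intact.

Next, determine Km and Vmax/Km across 0.01–2 mg/mL on equally long pectins of roughly 0, 55 and 80% methylation. Km often shifts far more than Vmax, so a preference at 0.5 mg/mL may disappear or invert elsewhere.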